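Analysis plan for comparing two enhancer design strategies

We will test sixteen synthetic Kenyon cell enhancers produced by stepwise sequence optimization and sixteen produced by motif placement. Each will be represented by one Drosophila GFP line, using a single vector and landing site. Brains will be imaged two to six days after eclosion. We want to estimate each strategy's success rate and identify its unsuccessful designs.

Each design is represented by a separate fly line, so Kenyon cells seen in one line cannot vouch for those in another. With synthetic enhancers of this class, lines lacking GFP can also lack Dachshund despite a common landing site. This can involve most or all negatives, so fluorescence alone will not define failure.

All GFP-negative lines will be stained for GFP, Dachshund, nuclei and Fas2 in the same batch as a positive line and the landing-site stock. Stacks will span the complete Kenyon cell clusters. Staining will be repeated whenever Dachshund is absent from other neurons in the brain.

Lines will be classified as active when Kenyon cells express GFP, inactive when normal marker-positive cells do not, and inconclusive when that region specifically lacks both signals. For the last group, we will report the two undetectable signals and attempt retesting after outcrossing.

Each strategy's conservative success rate will be its active lines divided by sixteen, with its inconclusive count shown alongside. If resolving those lines could reverse the ranking, we will declare neither strategy superior.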